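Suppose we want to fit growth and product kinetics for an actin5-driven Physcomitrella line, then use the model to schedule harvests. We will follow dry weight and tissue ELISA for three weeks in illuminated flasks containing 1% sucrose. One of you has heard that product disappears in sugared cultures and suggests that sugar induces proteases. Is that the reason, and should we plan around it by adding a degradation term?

It might be the reason, but the mechanism is still open. The tissue could equally be making less protein, or phenolics could be keeping it from being extracted or detected. A degradation term might fit beautifully in any of those cases, so a good fit would tell you little about proteases.

Here is what we do know, for one actin5 line anyway. Sucrose-adapted cultures in the light keep pace with sugar-free ones for a week, and have no measurable product by two to three weeks. If our line does likewise, a fit to the early points predicts a harvest that never arrives. A fit to all the points optimises a process that throws away most of its measurable yield.

Change the culture before you change the equations. Use Knop ME without sugar, keep the lights on, and multiply biomass by product per gram at each time. For higher yield, run a parallel series with the auxin NAA at 10 µM and give it its own parameters. We will schedule our harvests from the peaks of those sugar-free curves.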